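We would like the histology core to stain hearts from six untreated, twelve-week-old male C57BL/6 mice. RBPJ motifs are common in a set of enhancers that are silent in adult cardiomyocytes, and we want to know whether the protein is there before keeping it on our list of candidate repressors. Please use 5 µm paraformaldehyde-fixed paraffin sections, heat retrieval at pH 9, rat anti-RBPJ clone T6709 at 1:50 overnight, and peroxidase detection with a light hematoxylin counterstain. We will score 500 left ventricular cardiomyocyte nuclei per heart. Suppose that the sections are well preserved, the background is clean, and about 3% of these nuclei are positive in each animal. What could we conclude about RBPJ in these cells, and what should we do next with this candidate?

The easy reading is that most adult cardiomyocytes lack RBPJ, so it cannot be keeping these enhancers silent. Before accepting that, I need to know what an unstained nucleus means.

Sampling doesn't worry me with 500 nuclei in each of six concordant hearts. Good preservation argues against degraded tissue, and a light counterstain should not hide strong signal. Misidentified endothelial nuclei might explain the few positives, but not the many negatives. Clean background and agreement between animals, however, say nothing about sensitivity, since a systematic miss would recur in every heart.

The biology makes me suspect such a miss. RBPJ is very broadly expressed, and it represses targets when Notch is off, becoming an activator when the Notch intracellular domain binds. Notch activity is low in healthy adult cardiomyocytes. A figure of 3% therefore looks more like a small subset with active signaling or unusually accessible protein than like the full distribution of RBPJ, although results differ between labs on whether this clone's staining tracks Notch activity.

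T6709 is a monoclonal and sees one epitope. In fixed tissue, that epitope could be hidden when RBPJ is crosslinked to corepressors and chromatin, in which case the stain would miss precisely the form you care about. Retrieval at pH 9 might expose it, but nothing stated shows that it does. Modest abundance could also fall below the detection threshold. These are possibilities that I can't dismiss, and bright staining in Notch-active endothelium would not dismiss them either. Knockout tissue would test whether the positives are real without showing that the negatives are empty. Denaturing the protein would get around the masking.

I would conclude only that about 3% of nuclei are detectably stained under these conditions, and keep RBPJ on the list. Next, I would immunoblot sorted PCM1-positive cardiomyocyte nuclei with an independent, knockout-validated antibody, checking the purity of the sort so that other cell types cannot supply the band. I expect RBPJ to be readily detectable and am fairly confident of that, though less sure why the stain would miss it. Its presence would keep it a candidate, with binding and repression at these enhancers still to be shown.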